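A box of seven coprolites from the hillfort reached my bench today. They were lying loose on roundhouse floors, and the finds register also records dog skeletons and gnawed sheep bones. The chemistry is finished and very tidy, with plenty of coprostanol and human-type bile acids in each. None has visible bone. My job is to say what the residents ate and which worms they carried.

Can I call these the residents' stools yet? Dogs used the site, and even tidy human chemistry can turn up in a specimen full of dog DNA. The lack of bone does not clear them. If I only tested suspicious pieces, I would test none of these and might describe a dog's dinner as a person's.

So all seven get host sequencing. I'll extract roughly 0.25 g from each core and request 2–4 million shotgun reads. After dropping duplicates and anything under 24 bases, I'll make lowest common ancestor assignments against a wide reference set with human, dog and farm animals. I want both host counts and the dog share of their sum, backed by short fragments and C-to-T damage at the ends.

I have no trusted cutoff, so I must include blanks, floor sediment and securely sourced coprolites. Agreement with the chemistry lets me write "human." Mostly dog DNA means recording a conflict and setting that piece aside as possibly canine, while considering dog meat or contamination. Unusable DNA leaves the producer unconfirmed. Meanwhile, I can start counting eggs.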